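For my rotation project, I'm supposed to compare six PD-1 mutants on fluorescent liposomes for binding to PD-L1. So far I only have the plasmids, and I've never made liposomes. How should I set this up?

I'd make one batch of fluorescent nickel-chelating liposomes, attach His-tagged PD-1 variants to separate portions, and measure binding to immobilised PD-L1. That gives every mutant the same orientation without coupling chemistry. Avoid random EDC/sulfo-NHS coupling here: it can make a functional mutant look dead even when its lysines are unchanged, probably by altering loading or orientation.

1. Check the plasmids. You want the ectodomain with a C-terminal His tag, plus wild type. Allow two to three weeks for protein production.
2. Express secreted constructs in HEK293 cells, then purify by nickel affinity and size exclusion. Bacterial PD-1 usually needs refolding.
3. Meanwhile, practise making liposomes with someone who owns an extruder. Mix about 5 µmol of lipid in chloroform, using 64.5 mol% POPC, 30% cholesterol, 5% DGS-NTA(Ni) and 0.5% rhodamine-PE. Dry in glass under nitrogen in a hood, then under vacuum for two hours.
4. Hydrate in 1 mL of HEPES-buffered saline, freeze and thaw five times, and extrude 21 times through a 100 nm membrane. Aim for a PDI below 0.15 by DLS, and refrigerate in the dark.
5. Add roughly one protein per 1,000 lipids for an hour, avoiding EDTA and imidazole. Remove free protein on Sepharose CL-4B and compare loading by gel.
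6. Coat black high-binding plates with 2 µg/mL PD-L1-Fc and block with BSA. The PD-L1 must lack a His tag, or it will bind the liposomes directly.
7. Add threefold liposome dilutions from about 100 µM lipid for an hour, wash without detergent, and read fluorescence.

Get wild type working first, with bare liposomes, Fc-only wells and a blocking antibody as controls. Then compare all six against it on the same plate, using three independent loadings.

Multivalency can hide affinity differences, so also try a fivefold lower PD-1 density, and use SPR if you need true affinities. If protein falls off or you need serum, switch to an engineered terminal cysteine and maleimide lipid, or a biotinylated C-terminal Avi-tag on neutravidin liposomes. For a more physiological comparison, use flow cytometry on PD-L1-expressing cells.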